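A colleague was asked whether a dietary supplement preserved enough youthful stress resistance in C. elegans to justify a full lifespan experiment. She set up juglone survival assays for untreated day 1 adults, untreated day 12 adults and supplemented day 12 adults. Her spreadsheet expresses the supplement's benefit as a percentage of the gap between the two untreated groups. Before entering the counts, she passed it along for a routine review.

The denominator needs changing. Juglone resistance can peak around day 3, with day 1 worms dying before day 12 worms, so a helpful supplement could score as negative rescue. Assay both diets on days 1, 3, 5, 8 and 12, and divide the day 12 benefit by the untreated drop from peak to day 12. Add paraquat and heat before claiming preserved resistance, since age differences could reflect real defenses or, though this is untested, juglone uptake. Other labs report mixed early trends, so confirm the shape in your own controls.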